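Surface labelling is meant to show how much of a membrane protein reaches the outside of a cell, by tagging its external lysines. Mouse TMC1 gets there but labels faintly, probably because those lysines are pressed against the membrane or held in salt bridges. Any method that depends on attachment can confuse an obstructed site with a shortage of material.

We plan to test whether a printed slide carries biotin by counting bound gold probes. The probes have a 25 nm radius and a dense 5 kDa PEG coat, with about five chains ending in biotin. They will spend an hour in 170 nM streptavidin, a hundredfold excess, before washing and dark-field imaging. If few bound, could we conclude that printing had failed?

This readout depends on an earlier attachment, made to rare groups that stand no higher than the layer around them. Where access is restricted, little attaches, and every later signal shrinks. The probe's biotins are the counterpart of the lysines, and neighbouring PEG probably shelters them much as the membrane is thought to. Here, however, the obstruction is on the probe, so that is what needs repair. A good slide could otherwise be rejected.

A low count would not establish failed printing. Equal-length PEG reduces streptavidin association to around 10²–10³ M⁻¹s⁻¹, so most probes will carry no protein despite the excess. Validate them first.

1. Prepare probes with 5 kDa tethers in a 3 kDa background.
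2. Load portions at 17, 170 and 1,700 nM streptavidin, adding gold slowly with stirring.
3. Wash, match particle concentrations, and measure initial capture on a known biotin surface, subtracting a blocked control.
4. Confirm a plateau well below the transport limit, and test the printed slide with those saturated probes.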